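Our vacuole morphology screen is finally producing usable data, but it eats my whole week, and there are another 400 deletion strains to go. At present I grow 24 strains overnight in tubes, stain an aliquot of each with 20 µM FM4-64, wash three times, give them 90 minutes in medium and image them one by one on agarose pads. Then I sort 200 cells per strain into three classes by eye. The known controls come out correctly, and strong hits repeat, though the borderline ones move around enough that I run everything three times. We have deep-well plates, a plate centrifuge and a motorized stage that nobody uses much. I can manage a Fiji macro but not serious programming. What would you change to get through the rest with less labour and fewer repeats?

I'd move everything into 96-well format, let the stage collect the images, and repeat only hits and borderline strains. Your 400 strains then fit on five plates with controls.

- Dilute overnight cultures into 1 mL in deep wells and shake for four to five hours to reach log phase. Growth stage changes vacuole shape and is my best guess for your variable borderlines. Cells nearing stationary phase also deliver FM4-64 more slowly, so dye still in transit at 90 minutes might be scored as fragmented vacuoles.
- Stain pellets in 50 µL of your usual dye using a multichannel pipette, wash once, chase for 90 minutes and wash into synthetic complete medium. Avoid water, which makes vacuoles fuse.
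- Settle cells in glass-bottom plates coated with concanavalin A. Use autofocus and saved positions to collect brightfield and short red stacks at four to six fields per well.
- Stagger staining so each batch is imaged within about 30 minutes, with its own wild type and known mutants for comparison.
- Segment cells in CellProfiler and train CellProfiler Analyst on your three classes, neither of which needs programming. If that struggles, use a Fiji macro to make blinded montages, triage by eye and count only doubtful strains.

First run 24 strains you've already scored, including some borderlines, and use the spread among wild-type wells to set your retest threshold. With 200 cells, sampling alone gives up to seven percentage points either way, so let the software count 500 or more.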